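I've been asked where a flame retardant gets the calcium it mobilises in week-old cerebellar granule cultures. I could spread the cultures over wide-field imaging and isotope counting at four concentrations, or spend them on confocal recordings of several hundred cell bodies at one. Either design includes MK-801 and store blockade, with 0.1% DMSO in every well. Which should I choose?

The solvent is the obvious worry, but it's matched throughout, so it can't explain differences between treatments.

What bothers me is that the second design sends both tests through one measurement. If that measurement misses something, both miss it, and their agreement feels like confirmation. In a drug-tolerant fungus, two calcineurin inhibitors can both make the enzyme seem less necessary than deleting it shows, possibly because neither acts fully inside the cell.

My common weakness would be the cell body. Its calcium rise can be untouched by MK-801 and abolished by store blockade while substantial NMDA receptor influx goes on, probably in neurites. I'd write "stores only", and hundreds of somata would just make me surer.

I'll take the first design. Each concentration and vehicle gets no blocker, 0.5 µM MK-801, 200 µM ryanodine with 2.5 µM bastadin 12, or both treatments. I'll analyse somata, neurites and all cellular area separately, checking that each detects NMDA. Sister wells get ⁴⁵Ca with the compound for ten minutes, then an ice-cold, calcium-free wash with 2 mM EGTA before lysis and counting. I'll subtract blocker-only controls, since the blockers shift basal uptake. If MK-801 prevents evoked uptake, I'll report NMDA receptor involvement whatever the somata show.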